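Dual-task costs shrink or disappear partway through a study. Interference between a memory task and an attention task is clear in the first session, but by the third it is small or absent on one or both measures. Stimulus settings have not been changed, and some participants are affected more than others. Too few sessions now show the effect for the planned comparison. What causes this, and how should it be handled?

The likeliest cause is practice. As the tasks become easier, fixed settings stop taxing people and scores approach ceiling, sooner for faster learners. People may also learn to coordinate the tasks, or adopt strategies such as naming or chunking the memory items.

Plot each person's single-task and dual-task scores by session. If single-task accuracy climbs above about 90%, suspect ceiling, and confirm it with a harder block, which should restore the cost. If dual-task performance catches up on both tasks while single-task scores stay well below ceiling, the reduction is real, and a debrief can help separate coordination from recoding. A cost that falls on one task but rises on the other suggests shifting priorities, while falling single-task scores suggest boredom.

For the next run, give a full practice session, then staircase each task alone to about 75 to 80% at the start of every session. Counterbalance conditions within sessions, reward both tasks equally, and add articulatory suppression if people are naming visual items. If only the attention cost stays absent, and that task is a sustained one like tracking run inside the retention interval, people may be protecting it at memory's expense. To check, start both tasks together, show both probes together, and only then ask for one randomly chosen answer, though this can add competition at encoding. If the cost still fades, test more people for one session each.

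With the existing data, don't select the sessions or participants that show the effect, because that biases the estimate. Fit a mixed model to everything with a condition by session interaction, and report the planned comparison alongside a first-session analysis labelled as post hoc.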